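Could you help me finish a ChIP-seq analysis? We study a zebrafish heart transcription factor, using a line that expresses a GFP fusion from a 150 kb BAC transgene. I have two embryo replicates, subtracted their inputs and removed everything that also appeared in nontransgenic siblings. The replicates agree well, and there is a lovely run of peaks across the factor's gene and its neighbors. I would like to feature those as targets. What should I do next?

First, look up the BAC's genomic coordinates and withhold every peak between its ends. Transgene reads map there, probably inflating background enough to survive input subtraction. The siblings lack that extra DNA and both replicates contain it, so neither comparison protects you.

Next, learn the motif from peaks elsewhere. Reinstate a withheld peak only with separate support, such as a strong match near a clear summit, after checking that random windows in the interval rarely match. Report the others as unresolved, since some could be real, and feature only the supported sites.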